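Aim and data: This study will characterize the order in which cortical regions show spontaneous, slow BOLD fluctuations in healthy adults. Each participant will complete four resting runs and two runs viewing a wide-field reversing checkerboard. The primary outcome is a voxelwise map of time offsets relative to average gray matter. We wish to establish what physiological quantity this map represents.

We will first test whether synchronous stimulation reproduces the resting pattern. Checkerboard offsets, obtained by peak cross-correlation with the activated region's mean, will be centered and correlated with resting offsets. Fisher-transformed coefficients will be tested across participants, a necessary check because previous reports are inconsistent. Agreement will favor local hemodynamic response timing, which varies by seconds, over blood arrival, which varies by fractions of a second. We will not assume that global signal regression removes these offsets, because signals confined to individual networks pass through the same slow or fast vessels.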